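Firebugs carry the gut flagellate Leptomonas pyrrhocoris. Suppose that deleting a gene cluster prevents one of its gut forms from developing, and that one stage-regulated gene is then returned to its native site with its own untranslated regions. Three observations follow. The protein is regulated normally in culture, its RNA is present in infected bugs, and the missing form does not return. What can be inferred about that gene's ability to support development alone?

In a simple steady-state model, protein abundance is P = km/d, where m is transcript abundance, k is translation rate per transcript, and d is the protein loss rate constant. Each term can depend on environment and genomic context.

Culture measurements establish P only in culture. RNA from bugs establishes that m exceeds zero there, leaving k and d unknown. Thus P in the bug may be near zero, and failed rescue fits either an insufficient protein or an absent one.

Separating these requires measuring P in the bug. Immunostain gut-derived cells from parallel infections with identical settings. The deletion supplies background, wild type supplies timing, and a rescuing, intact-cluster add-back supplies an adequate level. Because P varies with stage, compare cells matched by morphology.

Normal, correctly located protein without rescue then implies insufficiency in this background. Absence at a normally expressing stage implicates the construct. If that stage never forms, causation could run either way. Neither absence settles sufficiency. The model shows why such failures are possible, but their mechanism and frequency remain unknown.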